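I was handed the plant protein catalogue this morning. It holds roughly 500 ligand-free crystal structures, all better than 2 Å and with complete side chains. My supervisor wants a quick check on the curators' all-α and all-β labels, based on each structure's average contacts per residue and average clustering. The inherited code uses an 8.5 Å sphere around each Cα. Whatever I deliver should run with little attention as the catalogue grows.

What counts as a link will decide this. Such large spheres give both classes plenty of triangles, so I expect overlap. Shrinking them to about 5.5 Å should help, but that separation collapses by 5.0 Å. Since I have side chains, I can use a more forgiving, chemical definition.

I'll connect residues only if they are consecutive or have one of these contacts: a hydrogen-bond donor and acceptor within 3.8 Å, in main or side chains; hydrophobic residues' side-chain carbons within 5.0 Å; oppositely charged side-chain nitrogen and oxygen within 6.0 Å; or disulfide sulfurs within 2.2 Å. Accepting every heavy-atom contact would blur the classes again.

The hydrogen-bond distance gets tuned first. Roughly 3.4 to 5.0 Å should work, while 3.2 Å is too strict. The hydrophobic distance deserves little effort.

Then I'll feed both averages into a logistic regression, expecting helical proteins to be higher in each. Accuracy on unfamiliar proteins is not well established, so I'll reserve whole families from all tuning and score each class on those.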